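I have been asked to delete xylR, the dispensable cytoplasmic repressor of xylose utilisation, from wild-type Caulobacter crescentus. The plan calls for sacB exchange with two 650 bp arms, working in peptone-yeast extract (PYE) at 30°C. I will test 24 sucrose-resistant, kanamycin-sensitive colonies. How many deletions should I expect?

Predicting from arm length assumes that both products survive the procedure, and a mutant with weakened defences may not, even where it could later grow. OpgH depletion strains are the case I remember. They grow normally in induced PYE but should be built in M2G minimal medium with inducer, probably because altered glucan synthesis makes low osmolarity dangerous during construction.

That explanation needs a change in envelope or osmotic protection. I am removing a sugar regulator from otherwise normal cells, and leaving opgH under its own promoter, so that ingredient is missing. I expect roughly twelve deletions, give or take sampling. I'll use PYE throughout and identify them with primers outside the arms.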